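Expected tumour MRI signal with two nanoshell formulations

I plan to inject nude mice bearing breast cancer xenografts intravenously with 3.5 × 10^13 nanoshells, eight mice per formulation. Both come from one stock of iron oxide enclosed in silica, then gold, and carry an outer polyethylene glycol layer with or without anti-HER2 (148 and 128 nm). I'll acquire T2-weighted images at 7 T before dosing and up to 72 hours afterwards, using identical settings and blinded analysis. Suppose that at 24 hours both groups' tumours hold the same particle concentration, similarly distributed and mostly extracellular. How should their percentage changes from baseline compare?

The signal change follows from the added transverse relaxation rate, which equals particle concentration multiplied by relaxivity. At a fixed echo time, the fraction of baseline signal remaining is approximately exp(−TE × r2 × C). Concentration and echo time are equal here, so a difference between groups would require different relaxivities.

Antibody attachment could conceivably cause this by changing water access or particle size. However, both formulations contain iron oxide from one stock, already separated from water by silica and gold. Transverse relaxation arises mainly from water diffusing through the magnetic field outside that shell. A hydrated antibody layer adding about 10 nm to the radius changes neither the magnetic moment nor the solid barrier, and should only modestly affect nearby diffusion. As a rough illustration, even a 10% increase in relaxivity would turn a 30% signal loss into only about 32%.

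Clustering is potentially more important, because receptor-mediated uptake can pack targeted particles into endosomes and alter their relaxation effect. That would require a substantial share of the particles to be arranged differently between groups, whereas they are stipulated to be similarly distributed and mostly extracellular. The size increase from 128 to 148 nm is also consistent with an antibody coating and does not suggest substantial aggregation.

Both groups should therefore show approximately the same percentage decrease in T2-weighted tumour signal at 24 hours. Anti-HER2 could change retention or cellular uptake at other times, but it should produce no appreciable extra darkening at equal concentration and distribution.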